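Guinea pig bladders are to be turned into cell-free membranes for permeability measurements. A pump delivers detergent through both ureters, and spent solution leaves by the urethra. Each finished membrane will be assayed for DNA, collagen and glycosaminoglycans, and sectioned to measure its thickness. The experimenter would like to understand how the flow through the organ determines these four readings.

The readings reflect how much debris leaves and how much matrix survives. A simple model links both to the outlet.

1. Flow Q through an outlet of resistance R requires pressure P = QR. A narrow urethra therefore raises pressure and fills the bladder.
2. For a thin sphere of radius r and thickness h, wall stress is Pr/(2h). Filling raises P and r while reducing h, so the matrix bears more stress.
3. A well-mixed volume V washes out with time constant V/Q. A fuller bladder holds released DNA longer, possibly letting it settle on collagen.

Lowering R reduces both stress and washout time. Therefore, cut off the apex, feed both ureters, and enlarge the opening until nothing pools.

In rats, expect filling to leave two to three times more DNA, thin the wall and cost half or more of the collagen and glycosaminoglycans that open drainage preserves. The mechanism is proposed rather than measured, and guinea pig settings are not established, so compare all four readings with native tissue in a pilot.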